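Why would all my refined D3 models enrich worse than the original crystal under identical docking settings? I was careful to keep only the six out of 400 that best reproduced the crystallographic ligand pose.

Most likely your selection favored pockets molded around one ligand. Reproducing its pose shows that a model fits that compound, but says little about whether it accepts other actives or rejects decoys. Screening uses the empty pocket, so a model with a flipped pose or a missing canonical contact could be your best. I'd check these in order:

1. The six may be overfitted. If they retrieve analogs of the crystal ligand but lose other chemotypes, reselect from all 400 by enrichment, with no pose filter.
2. Refinement may have damaged the whole set. If nearly all enrich poorly, compare pocket volume, Asp110, His349 and extracellular loop 2 with the crystal. A collapsed pocket excludes actives, while an enlarged one admits decoys. Regenerate with a restrained backbone and several different ligands.
3. Preparation may differ despite identical docking settings. Pass the crystal through the same pipeline without refinement. If its enrichment drops, correct the protonation, waters or grid placement, making sure Asp110 is charged.

One run separates the first two. Rank the 400 by docking score and protein quality, cluster the top 25 or so by interaction fingerprint, and take each cluster's best scorer, including singletons and flipped poses. Dock roughly 40 diverse actives and 2,000 decoys into these, alongside your six and the crystal. Match the decoys for charge, or you'll mostly measure recognition of a basic amine. Keep three to five by logAUC and confirm them on held-out chemotypes, since some will win by chance.

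If none beats the crystal there, screen against the crystal. Refinement often fails to improve a good experimental structure.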